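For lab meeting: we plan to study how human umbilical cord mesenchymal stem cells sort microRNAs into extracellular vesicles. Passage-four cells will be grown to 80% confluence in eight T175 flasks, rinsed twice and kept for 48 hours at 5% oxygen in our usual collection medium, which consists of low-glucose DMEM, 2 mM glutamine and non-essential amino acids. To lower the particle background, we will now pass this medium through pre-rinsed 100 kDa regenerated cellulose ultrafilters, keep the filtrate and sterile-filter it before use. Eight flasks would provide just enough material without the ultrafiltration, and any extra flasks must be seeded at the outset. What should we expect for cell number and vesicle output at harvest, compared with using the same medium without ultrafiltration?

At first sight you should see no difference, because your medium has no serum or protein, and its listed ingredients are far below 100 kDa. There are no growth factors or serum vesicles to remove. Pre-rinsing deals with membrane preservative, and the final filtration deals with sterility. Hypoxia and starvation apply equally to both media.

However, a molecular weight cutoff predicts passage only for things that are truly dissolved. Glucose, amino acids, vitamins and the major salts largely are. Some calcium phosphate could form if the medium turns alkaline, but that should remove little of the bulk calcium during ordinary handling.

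Is there anything, then, that the cells depend on during these 48 hours and that the membrane could take away? That would need a large molecule, a nutrient bound to one, or heavy adsorption. Your recipe has no carrier proteins, and regenerated cellulose binds little of these small nutrients. The cells also reach 80% confluence before they meet the filtered medium, so they start with the same numbers and reserves either way.

Could the step remove any of your product? It cannot, because the medium is filtered before the cells secrete into it. Any growth medium left after the two rinses is likewise the same in both cases. Raw particle counts might dip if the filter removes dust or precipitate, but that would be lower background, with no loss of vesicles or their microRNAs. Even that change may be small, since this medium should contain few particles to begin with.

You should expect essentially the same cell number and vesicle output as without ultrafiltration, within ordinary variation between cultures, and I am highly confident of that. Your margin is as tight as it was before, but this step does not narrow it, so seed the eight flasks as planned.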